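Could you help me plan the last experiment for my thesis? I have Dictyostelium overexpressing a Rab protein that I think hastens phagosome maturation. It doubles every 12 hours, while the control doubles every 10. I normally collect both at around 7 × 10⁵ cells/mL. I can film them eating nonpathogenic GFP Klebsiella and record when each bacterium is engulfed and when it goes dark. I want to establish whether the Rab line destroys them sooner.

The time Dictyostelium takes to destroy Klebsiella can depend strongly on how dense the culture was at harvest. At your density, expect just 3–5 minutes, which is hard to beat visibly. At 2–5 × 10⁶/mL, expect something nearer 17 minutes, which gives the Rab line room to show an advantage.

Spend the first week on controls alone, because this effect is not established across strains. Compare 0.7, 2, 3.5 and 5 × 10⁶/mL, then lock in the lowest density giving a 15–20 minute median in normally moving, feeding cells.

Next, seed each line at target / 2^(growth time / doubling time). To reach 3.5 × 10⁶/mL in 24 hours, start the control at 6.6 × 10⁵/mL and the Rab line at 8.75 × 10⁵/mL. Equal seeding would leave your control denser and could create the very result you hope for.

Plan eight independent paired sessions, following about 30 bacteria per line in each. Score each session as 100 × control area / Rab area under Kaplan–Meier curves over 0–75 minutes, where above 100 means faster. Verify that controls stayed slow and that phagocytosis and macropinocytosis match, and limit your claim to dense cultures.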